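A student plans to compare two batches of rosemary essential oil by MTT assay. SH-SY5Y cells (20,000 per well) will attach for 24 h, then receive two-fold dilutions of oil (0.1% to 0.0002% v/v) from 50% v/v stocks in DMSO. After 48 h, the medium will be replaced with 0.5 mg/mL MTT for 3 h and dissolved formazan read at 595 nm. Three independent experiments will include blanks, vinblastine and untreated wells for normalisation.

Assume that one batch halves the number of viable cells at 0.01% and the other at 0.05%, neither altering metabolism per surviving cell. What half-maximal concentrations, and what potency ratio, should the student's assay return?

Let's follow the signal from cell to plate reader. With metabolism per survivor unchanged, blank-corrected formazan should track viable cell number. Oil components could reduce MTT directly, but we replace the medium first, leaving little to react, and cell-free wells containing oil would confirm that.

Next we consider the solvent, since we normalise to untreated wells. A 50% stock delivers as much DMSO as oil, so we have 0.01% and 0.05% at the two midpoints and 0.1% at most. That is too little to shift these curves appreciably.

Volatility deserves more thought. Evaporation lowers exposure, but our assumed potencies already describe what the added doses do to the cells. Vapour could also reach neighbouring wells, although it would have to kill a sizeable fraction of our controls to move the midpoints much. That is unlikely if we keep controls away from the top doses and put the batches on separate plates.

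We should therefore get about 0.01% and 0.05% v/v, with the first batch roughly five times as potent. Both values lie within the series. The weaker batch has only one dose above its midpoint, so its estimate will be less precise, and adding a 0.2% dose would help.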